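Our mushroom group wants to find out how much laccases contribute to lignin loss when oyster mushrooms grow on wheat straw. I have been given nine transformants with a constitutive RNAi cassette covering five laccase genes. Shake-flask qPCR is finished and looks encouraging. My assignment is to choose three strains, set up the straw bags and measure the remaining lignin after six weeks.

Lignin loss will be measured in straw, so straw is where I should choose my strains. Fungal knockdown can vary between substrates even when the cassette is always transcribed. A laccase that is nearly absent in a flask could be at normal levels or higher in a bag, and I might wrongly conclude that laccases contribute nothing. With so few species tested, I need to check ours.

I will start small bags of all nine strains, the parent and an empty-vector strain, at least three bags each. Sampling should cover early and established growth, guided by when the parent switches on each gene.

Using primers outside the cassette, I will measure the five targets individually, plus the untargeted laccases. Each value gets normalized to stable fungal references and compared with the parent on straw of equal age. I will keep independent strains with every target reduced, paying particular attention to abundant transcripts. During the main run I will repeat the qPCR and assay total laccase activity, which may fall much less than the RNA does.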